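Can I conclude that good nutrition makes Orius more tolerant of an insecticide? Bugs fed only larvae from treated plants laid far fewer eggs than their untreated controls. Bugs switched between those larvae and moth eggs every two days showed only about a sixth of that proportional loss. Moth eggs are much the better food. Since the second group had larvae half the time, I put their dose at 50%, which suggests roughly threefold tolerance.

That conclusion could mistake avoidance for tolerance. Egg-fed bugs can largely sit out two days of poor prey, eating about a third of the usual number. Relative dose is roughly r × f, where r is consumption per larval period relative to the larvae-only group and f is the fraction of time with larvae. That suggests 0.3 × 0.5 = 15%, which could explain your whole difference. The 0.3 rests on limited evidence, so calculate yours from surviving larvae, and check that both groups consume their kills equally completely before claiming tolerance.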